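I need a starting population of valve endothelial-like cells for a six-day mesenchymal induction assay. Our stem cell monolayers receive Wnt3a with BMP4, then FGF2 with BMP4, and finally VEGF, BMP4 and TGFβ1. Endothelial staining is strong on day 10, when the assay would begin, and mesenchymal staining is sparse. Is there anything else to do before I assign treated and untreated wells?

Yes. A starting stain cannot show whether your untreated wells will remain endothelial. Cells specified with BMP4 and TGFβ1 can become mesenchymal on their own within those six days, masking induction.

Unless you have demonstrated stability, remake them from the same progenitors in E6 with 100 ng/mL VEGF as the sole specification factor on days 4–10. Continue that dose in untreated wells throughout the assay.

Outcomes and timing vary among labs, so confirm that your day-16 controls still resemble day-10 cells in shape, PECAM1, nuclear NFATC1 and mesenchymal transcripts.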